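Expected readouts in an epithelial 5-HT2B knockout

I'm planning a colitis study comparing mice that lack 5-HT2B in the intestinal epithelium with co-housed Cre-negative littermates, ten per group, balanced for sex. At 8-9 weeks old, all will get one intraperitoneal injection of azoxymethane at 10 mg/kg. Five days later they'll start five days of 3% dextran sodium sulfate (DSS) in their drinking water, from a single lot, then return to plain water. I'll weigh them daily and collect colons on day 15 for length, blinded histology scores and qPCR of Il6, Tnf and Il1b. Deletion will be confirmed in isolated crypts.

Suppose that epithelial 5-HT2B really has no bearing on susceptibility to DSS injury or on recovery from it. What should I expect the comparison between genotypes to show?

Let's work out what our measurements respond to. Weight reflects intake, fluid loss and systemic illness. Colon length and histology reflect injury and repair, while the cytokine transcripts largely reflect inflammatory cells in the tissue. Counting from the injection, day 15 is about five days after DSS ends, so we are sampling both residual damage and early recovery. If the receptor affects neither, we need another route to separate the genotypes.

Azoxymethane is one candidate, because it causes DNA damage and crypt apoptosis and could alter the tissue that DSS meets. However, both groups get the same dose, and the acute response largely peaks within the first day or two. To mislead us, receptor loss would have to change that response enough to leave a substantial difference five days later, which then persisted through a much stronger inflammatory insult. That is possible, but nothing here makes it likely. Weights before DSS would flag gross differences, and a DSS-only comparison would be a reasonable follow-up to a positive result.

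We might also wonder about Cre itself, since only the knockouts carry it. It would need to impair the barrier or repair appreciably, and commonly used constitutive intestinal drivers are generally well tolerated. Co-housed littermates, balanced sexes and one DSS lot address the more likely sources of a spurious difference.

We should therefore expect no systematic difference between genotypes. Both should lose weight late in DSS treatment, reach their lowest point a few days after withdrawal and begin recovering along overlapping curves. On day 15, they should have similarly shortened colons, comparable histology scores and comparable Il6, Tnf and Il1b expression, with considerable scatter between mice. Confirmed crypt deletion would make that a meaningful negative result, although ten mice per group would not exclude a small effect.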